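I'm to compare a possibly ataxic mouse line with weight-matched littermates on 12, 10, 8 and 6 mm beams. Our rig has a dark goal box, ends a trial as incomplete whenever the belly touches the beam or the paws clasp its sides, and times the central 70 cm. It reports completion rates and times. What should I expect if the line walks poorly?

The usual objection is that heavier mice balance worse, but these groups are matched for weight.

I'm more interested in the reliance on a finishing time, since a workaround can preserve a result after the normal method fails. Mice can sometimes crawl a beam as quickly as others walk it. Experience varies between labs, so on an ordinary beam I'd check by separating walks, crawls and failures.

For that disguise to work, though, a crawl has to earn a time. Here, dragging or clasping ends the trial, so walking is the only way to finish. Poor walking should show as fewer completions, slower crossings or both, perhaps at only some diameters. I'll run the standard protocol and compare its two outputs on each beam.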